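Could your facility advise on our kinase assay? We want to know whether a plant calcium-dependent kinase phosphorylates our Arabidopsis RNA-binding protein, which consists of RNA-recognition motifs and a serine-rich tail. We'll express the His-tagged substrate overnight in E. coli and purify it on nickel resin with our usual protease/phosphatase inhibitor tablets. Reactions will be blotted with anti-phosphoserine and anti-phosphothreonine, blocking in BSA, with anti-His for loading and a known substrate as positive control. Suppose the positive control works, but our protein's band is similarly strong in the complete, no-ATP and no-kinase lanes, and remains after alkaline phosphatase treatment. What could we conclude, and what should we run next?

The band is as strong without kinase or ATP as with them, so most of that signal was not produced in the reaction. The positive control shows that the kinase is active and that the antibodies recognise that particular product. It does not show that they would recognise a new site on this protein, or reveal it above the existing background.

One explanation is phosphorylation in E. coli. That is possible, although extensive modification of a substrate expressed without its kinase would be unusual. Another is phosphate-independent antibody binding to an abundant protein with a serine-rich tail, which I think is likelier. Blocking in BSA avoids the casein problem, and anti-His addresses unequal loading, but neither tests this cross-reactivity.

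Survival after alkaline phosphatase seems to settle the matter, until I consider the purification. The tablets contain phosphatase inhibitors, and no buffer exchange is described, so carryover could have disabled the enzyme. An RNA-binding protein may also bring bacterial RNA along, which could shield sites. With no demonstration that the phosphatase worked in this sample, I cannot distinguish real phosphate from antibody background.

I could spend weeks resolving that and still not learn whether the kinase acts on the protein. Even a clean blot could miss the product, because general phosphoserine and phosphothreonine antibodies depend heavily on neighbouring residues. The result is therefore inconclusive, and the useful next measurement is one that sees only newly transferred phosphate.

I would run the calcium-containing reaction with [γ-32P]ATP, followed by SDS-PAGE and autoradiography, keeping the known substrate and no-kinase control. I would add a kinase-only lane, since these kinases autophosphorylate and a comigrating band could mislead. Labelling that requires both proteins and runs with the substrate would support phosphorylation in vitro. If there is none, I would take an intact mass before accepting the negative. Added phosphates would call for desalting, dephosphorylation and a repeat assay, whereas an unmodified mass would let me report no detectable phosphorylation under these conditions.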